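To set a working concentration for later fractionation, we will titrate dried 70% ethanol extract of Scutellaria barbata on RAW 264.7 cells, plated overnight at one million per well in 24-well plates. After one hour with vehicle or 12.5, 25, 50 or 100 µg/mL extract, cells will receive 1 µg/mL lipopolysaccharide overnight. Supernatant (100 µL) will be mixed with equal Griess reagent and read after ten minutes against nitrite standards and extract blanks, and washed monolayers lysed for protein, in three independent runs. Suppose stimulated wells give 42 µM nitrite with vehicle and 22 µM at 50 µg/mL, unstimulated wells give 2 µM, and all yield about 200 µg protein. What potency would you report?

Let's start with the window we can inhibit. Stimulation takes nitrite from 2 to 42 µM, a span of 40 µM, and the extract removes 20 µM of that, or 50%. Now we ask what differs between the treated wells, vehicle wells and standards besides nitric oxide production.

First, treated supernatants contain plant phenolics and the standards don't. The extract blanks cancel added colour, but they wouldn't cancel a loss of signal if phenolics consumed nitrite in the acidic reagent or disturbed dye formation. To explain our result, that loss would have to approach half. If roughly a tenth to a fifth of the extract is flavonoid, we have a few tens of micromolar at most, before any overnight degradation. That is comparable to the nitrite, but it competes with sulfanilamide and coupling reagent at around millimolar levels or above. We'd therefore expect a small bias, and spiking nitrite into spent extract-containing medium would measure it easily. Some nitric oxide could also be scavenged during culture, so we should name the endpoint as nitrite accumulation.

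Second, treated wells might simply hold fewer working cells. We'd need to lose about half of them, yet the washed monolayers all give about 200 µg protein. Protein can miss subtle metabolic injury, but overnight killing on that scale should show up as lost attached material. Equal protein also means that normalising leaves our percentage unchanged.

So we'd report an IC50 of about 50 µg/mL of dried extract for inhibition of lipopolysaccharide-induced nitrite accumulation, with no detectable loss of cell protein. The full titration across the three runs will refine that figure and supply its interval, and 50 µg/mL is a sensible working concentration for following activity through fractionation.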